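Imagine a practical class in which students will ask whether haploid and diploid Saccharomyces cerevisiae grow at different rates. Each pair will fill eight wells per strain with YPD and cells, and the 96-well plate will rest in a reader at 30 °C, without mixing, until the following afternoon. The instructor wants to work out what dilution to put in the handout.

Begin with the simplest model of a well. If N cells grow at rate r, there are N × exp(rt) cells at time t. Random sampling makes N vary by √N, so 900 founders vary by 30, or roughly 3%. Exponential growth preserves that percentage, and the model predicts nearly identical curves.

This prediction assumes that every well grows alike and that equal biomass gives equal OD. At least one assumption fails for dilute yeast in resting YPD: distinct microcolonies appear within a day, and supposedly identical wells read differently. The likely culprit is where the cells happen to lie, but unequal growth has not been excluded.

The remedy holds under either explanation. With more cells at the outset, growth spreads as a uniform layer and replicate curves track one another tightly, provided the volume is not cut.

The dilution factor is therefore the log-phase culture's spectrophotometer OD600 divided by a target of 0.01, so a reading of 0.6 would call for sixtyfold. Put that formula in the handout, and specify 200 µL per well.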